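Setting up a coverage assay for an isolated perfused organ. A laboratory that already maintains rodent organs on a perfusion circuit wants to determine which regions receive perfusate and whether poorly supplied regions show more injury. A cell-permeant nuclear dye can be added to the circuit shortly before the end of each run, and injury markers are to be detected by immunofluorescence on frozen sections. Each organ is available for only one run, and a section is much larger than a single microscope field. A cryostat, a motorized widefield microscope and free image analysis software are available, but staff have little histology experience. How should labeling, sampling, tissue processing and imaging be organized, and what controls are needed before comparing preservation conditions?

Pulse with Hoechst 33342 and image it on dry sections before immunostaining. Any buffer or mountant can spread it to all nuclei, making poorly supplied regions look perfused.

1. Start with 10 µg/ml for five minutes, then flush dye-free for two, at unchanged pressure and temperature.
2. Slice the organ systematically and snap-freeze four to six oriented blocks in OCT.
3. Cut 10 µm sections at three levels per block, practicing on spare tissue. Warm frozen slides in a closed box with desiccant to avoid condensation.
4. Scan dry, unmounted sections at 10x with 10% overlap, fixed exposure and flat-field correction.
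5. Fix, immunostain, counterstain and rescan. Align in Fiji using tissue edges and vessels, and compare injury with coverage from the dry scan in QuPath.

First run a well-perfused fresh organ, an undyed organ, one with a ligated branch, an ischemic injury control and sections without primary antibody. Check dye spread by imaging the ligation boundary before and after wetting. Match labeling temperature across conditions because cold slows uptake. Analyze blind, counting each organ as one replicate.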